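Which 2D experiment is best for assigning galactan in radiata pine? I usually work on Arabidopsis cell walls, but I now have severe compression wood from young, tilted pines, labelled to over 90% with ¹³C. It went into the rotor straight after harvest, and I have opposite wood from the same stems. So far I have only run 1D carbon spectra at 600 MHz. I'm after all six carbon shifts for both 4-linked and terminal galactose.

The usual choice is fast-recycling, direct-polarisation INADEQUATE, and its flaw is that it expects mobile galactan. Even straight from the tree, compression wood is comparatively dry, and its galactan is restricted and disordered. You would see mainly broad backbone C3 and C4 and partly resolved terminal C4 and C5. Switching INADEQUATE to cross polarisation (CP) won't complete the assignment, and adding water is unlikely to help.

What works is reading each residue from its C4 by proton-driven spin diffusion (PDSD), then removing the overlap with your opposite wood.

**Acquire.** Run 2D CP-PDSD on both woods under identical conditions: room temperature, 12 kHz spinning, a 1 ms ramped contact, a 2 s delay and roughly 7 ms in the indirect dimension. Mix for 30 ms. Cross peaks then stay mostly within a residue, whereas at 400 ms you also pick up adjacent polymers.

**Process.** Give both spectra 50 Hz of exponential broadening in the direct dimension, with a squared sine bell in the other.

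**Slice.** Pull the rows at 78.5 ppm (4-linked galactose C4) and 69.5 ppm (terminal galactose C4) out of each spectrum.

**Subtract.** For each pair, difference = compression row − k × opposite row. Opposite wood is low in galactan, so this mostly removes the signals hiding it. Choose an initial k that matches the 89 ppm cellulose peak, then nudge it up and down. Believe only peaks that don't shift.

**Assign.** For the backbone, look for C1 around 105 ppm, C6 around 62 ppm, and C2, C3 and C5 between 72 and 76 ppm. Don't be put off by broad peaks.

**Verify.** Make sure both differences account for an entire galactose residue, and establish the enrichment separately by solution-state HSQC, sugar analysis or antibody labelling.

You can't get galactan content this way, because opposite wood is an imperfect blank. The approach also rests on just one pine species, so those checks are worth doing.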